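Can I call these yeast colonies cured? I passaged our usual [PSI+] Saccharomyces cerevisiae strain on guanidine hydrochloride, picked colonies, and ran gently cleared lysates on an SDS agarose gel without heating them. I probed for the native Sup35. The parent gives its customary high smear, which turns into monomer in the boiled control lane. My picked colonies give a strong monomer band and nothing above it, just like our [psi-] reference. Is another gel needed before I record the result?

You can score the gel you have. Record those colonies as having no detectable Sup35 amyloid, which is the expected result of curing.

An unheated lane can mislead when you are working with an uncharacterized prion domain, such as one taken from a distant species. Some such amyloids dissolve only partly in boiling SDS, and some do not enter agarose until they have been boiled. In that kind of screen, you would run every lysate both ways and accept a polymer smear in either lane as evidence of amyloid.

Your protein, however, is native S. cerevisiae Sup35, and the parent lanes show exactly how the prion you are tracking behaves. Its polymers migrate without heating and fall apart on boiling. A colony that had kept this prion would therefore show a smear under the conditions you used. The strong monomer bands also tell you that the protein was present and transferred.

Boiling an aliquot from every colony is unnecessary here, so go ahead and freeze your stocks.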